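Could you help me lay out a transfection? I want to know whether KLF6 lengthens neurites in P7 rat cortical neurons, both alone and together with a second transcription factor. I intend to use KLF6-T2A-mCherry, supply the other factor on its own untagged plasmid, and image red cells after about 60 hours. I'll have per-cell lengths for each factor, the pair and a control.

Each length you record will come from a cell chosen for its fluorescence, but the extra growth depends on KLF6 activity, which fluorescence does not guarantee. With your construct the two come apart. Cells turn red yet gain less length than the roughly one third that untagged KLF6 provides. Count on losing the bulk of that gain, bearing in mind that this size estimate is weakly supported. The mechanism has not been identified. KLF6 could look ineffective alone, which would also distort your reading of the pair.

Use untagged wildtype KLF6, and mark cells with a third plasmid expressing EGFP. Mix reporter, KLF6 and the second factor at 1:4:4. About 80% of green cells should express both test genes. For the single-factor and control groups, replace each omitted gene with EBFP in the same backbone so that total DNA stays constant.

Your neuron age and timing are suitable. Immunostain to confirm raised KLF6 in the marked cells, and run all four groups with the separate green marker.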